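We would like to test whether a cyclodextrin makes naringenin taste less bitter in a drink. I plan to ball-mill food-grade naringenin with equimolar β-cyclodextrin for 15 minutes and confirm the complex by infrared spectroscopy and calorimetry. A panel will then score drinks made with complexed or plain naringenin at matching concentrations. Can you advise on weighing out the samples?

Assay the milled powder just before making the drinks, running several fully dissolved portions by HPLC beside an unmilled mixture dissolved whole. Lipoic acid milled with hydroxypropyl-β-cyclodextrin can come out roughly a third low, for unsettled reasons, while appearing well complexed. That isn't established for your pair, but any shortfall could masquerade as reduced bitterness. Get the control reading near 100% first. If the portions all agree with it, keep milling and weigh by recipe. Otherwise, hold the tasting until you have a uniform batch of verified content, trying spray-drying if much naringenin is unaccounted for.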